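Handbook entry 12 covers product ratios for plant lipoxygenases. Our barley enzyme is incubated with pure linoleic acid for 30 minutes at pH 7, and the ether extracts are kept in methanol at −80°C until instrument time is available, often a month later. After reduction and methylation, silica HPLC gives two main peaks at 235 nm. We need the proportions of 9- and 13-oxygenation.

Methanol storage creates paired methoxy artifacts when a leukotriene A-type epoxide survives incubation and extraction, as the one from α-linolenic acid apparently can. Linoleic acid has only two double bonds and cannot give that epoxytriene, so follow the normal procedure.

1. Use the stored extracts, because cold methanol suits ordinary hydroperoxy fatty acids.
2. Match the peaks to 9- and 13-hydroxy methyl ester standards, because their spectra are nearly identical.
3. Divide each area by the sum of both, because the isomers absorb about equally, and report these proportions.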